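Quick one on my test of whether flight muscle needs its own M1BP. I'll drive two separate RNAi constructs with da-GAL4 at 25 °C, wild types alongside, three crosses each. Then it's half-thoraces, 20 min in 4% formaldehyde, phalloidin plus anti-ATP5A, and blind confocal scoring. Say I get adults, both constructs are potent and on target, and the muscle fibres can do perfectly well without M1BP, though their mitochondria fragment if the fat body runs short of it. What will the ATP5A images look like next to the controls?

The da-GAL4 driver is active throughout the animal, so both hairpins will deplete M1BP in the fat body as well as in flight muscle. Could another tissue then be responsible for what you see in the muscle? With a muscle-restricted driver, that would require appreciable stray expression. Here, fat body knockdown is built into the cross, and on your assumptions it is enough to fragment muscle mitochondria.

Your ATP5A images will therefore show smaller, rounder, more numerous mitochondria in both RNAi lines, compared with the large, elongated ones packed between the myofibrils of controls. Phalloidin may look fairly normal. Agreement between constructs and crosses, even with blind scoring, will make it tempting to conclude that muscle needs its own M1BP, but those checks cannot tell you which tissue caused the defect.

Repeat with a flight muscle driver such as Act88F-GAL4, confirming the knockdown, and separately with a fat body driver such as Lpp-GAL4. Given your premises, the first should look like its driver-only control and the second should reproduce the fragmentation.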